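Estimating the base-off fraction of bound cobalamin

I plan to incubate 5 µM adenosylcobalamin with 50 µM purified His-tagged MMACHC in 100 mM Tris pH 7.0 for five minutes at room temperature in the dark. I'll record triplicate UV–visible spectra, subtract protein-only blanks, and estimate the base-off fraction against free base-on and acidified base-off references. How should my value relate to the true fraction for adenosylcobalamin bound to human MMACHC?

The two-reference method comes from free cobalamins, where acid protonates dimethylbenzimidazole and releases it from cobalt. For adenosylcobalamin, this moves the main visible band from about 525 nm to about 460 nm. Applying it to a protein assumes that the bound cofactor has comparable cobalt coordination, remains chemically intact and is nearly all bound.

Coordination is the first possible weakness. Some B12 proteins replace the displaced base with histidine, producing a spectrum that looks base-on. MMACHC, however, binds cobalamin base-off without supplying a histidine ligand, so the acidified reference is a good model. The protein pocket may shift band shapes slightly, but these changes should be small beside the roughly 65 nm separation between states. The cofactor should also remain intact, because darkness prevents photolysis and there is no glutathione to support dealkylation.

Incomplete binding would lower the estimate, since free cofactor is base-on at pH 7. With at least 45 µM protein left unoccupied and a dissociation constant of roughly a few micromolar or less, about 95% or more should be bound. A substantial error would require much weaker affinity or mostly inactive protein, and neither is indicated.

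The His tag could matter if it coordinated cobalt or disrupted the pocket. Yet the adenosyl group occupies the upper face, the lower face is enclosed by protein, and alkylcobalamins bind added imidazole weakly. A flexible terminal tag is therefore unlikely to change the binding mode.

The measured value should closely approximate the true base-off fraction of bound adenosylcobalamin, and both should be near one. A fit over the visible region should give roughly 0.9–1.0, with any small shortfall attributable to free cofactor or minor differences from the reference spectrum.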